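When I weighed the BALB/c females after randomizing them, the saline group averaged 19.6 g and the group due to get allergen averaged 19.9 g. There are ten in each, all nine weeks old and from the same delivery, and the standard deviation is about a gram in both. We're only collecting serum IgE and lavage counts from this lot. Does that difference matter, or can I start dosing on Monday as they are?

You can start on Monday with the groups as they are. A gap of 0.3 g is about 1.5% of body weight and is just what randomization should produce: with ten mice per group and a standard deviation of a gram, the standard error of the difference is about 0.45 g. Both means are normal for nine-week-old BALB/c females, and any influence on IgE or lavage counts will be negligible beside the allergen response. There's no need to reshuffle or adjust for weight in the analysis. Just report each group's starting mean and standard deviation.

A few things are worth setting up before the first dose:

- House saline and allergen mice separately to avoid carryover, with at least two cages per group. Keep them at similar rack heights, and leave established cage mates together where you can.
- Give every mouse the same dose and volume, as is usual in these models. Use one allergen lot throughout, ideally in single-use aliquots, because potency and endotoxin content vary between lots.
- Dose the saline group first with separate supplies, using the same handling and any anesthesia that the allergen group gets.
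- Weigh again on Monday and use that as each animal's baseline for welfare monitoring. A small, brief dip after dosing can happen, while continued loss should be checked against your protocol limits.
- Plan to harvest at a fixed interval after the last challenge, commonly 24 to 48 hours for eosinophils. Alternate between groups and code the tubes so that the counts are blind.

At harvest, lavage technique is likely to add far more scatter than body weight does. Collect the blood first, use the same lavage volume and number of washes for every mouse, record how much you recover, and keep the cells on ice. Freeze the serum in two or three aliquots, since the allergen samples may need rerunning at a higher dilution.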